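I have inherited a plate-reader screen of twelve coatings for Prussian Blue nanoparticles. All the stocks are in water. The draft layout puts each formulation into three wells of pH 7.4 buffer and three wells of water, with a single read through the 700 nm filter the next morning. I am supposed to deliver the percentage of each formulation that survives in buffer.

This layout needs a starting read. Entering pH 7.4 blue-shifts the band and cuts absorbance by roughly a fifth in seconds, reversibly and without destroying particles. Dividing by the water wells would make even a perfect coating look damaged. I will dispense stock into buffer, mix, and read within a minute, working in small groups of wells. Each well's survival is then 100 × its morning absorbance / its own initial absorbance, both at 700 nm with buffer blanks subtracted. Coatings may differ in their step, so no fixed correction will do. The water wells remain stability controls.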